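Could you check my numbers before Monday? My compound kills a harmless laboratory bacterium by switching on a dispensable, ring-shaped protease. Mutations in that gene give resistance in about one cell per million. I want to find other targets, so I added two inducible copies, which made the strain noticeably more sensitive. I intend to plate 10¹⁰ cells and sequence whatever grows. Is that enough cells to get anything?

You could get 10,000 colonies, nearly all mutated in the known target. One copy's assembly-defective subunits can trap healthy subunits in dead complexes, so added copies may leave the frequency unchanged despite greater sensitivity. Budget using cells plated times the single-copy frequency. Evidence for this is limited, so first compare both strains at 10⁷ to 10⁸ cells per plate.

Measure each copy's protein contribution during treatment, since a drug-induced native gene can overwhelm the others and give the strongest resistance when mutated. Sequence every copy and promoter separately before ordering genomes.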